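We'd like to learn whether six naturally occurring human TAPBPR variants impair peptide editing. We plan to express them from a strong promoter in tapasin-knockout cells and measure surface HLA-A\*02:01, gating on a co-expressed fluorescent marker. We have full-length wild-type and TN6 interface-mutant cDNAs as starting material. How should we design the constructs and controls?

Uneven transfection is the usual concern, but your marker lets you compare similarly transfected cells.

The harder question is whether an accepted inactive mutant really amounts to having no protein. Whatever function survives can be enough to drive a response. A supposed null of the fly receptor Draper still makes some protein and leaves neuronal pruning mostly normal, whereas a true null consistently disrupts it.

Full-length TN6 would mislead you similarly. Although it loses binding to folded MHC-I, it restores surface HLA-A\*02:01, probably by helping nascent molecules. A natural variant with the same defect would look harmless.

Build every construct with the TAPBPR luminal domain on the HLA-G transmembrane domain. This lets it reach the surface and makes rescue sensitive to TN6, giving you a proxy for editing. Confirm that chimeric wild type rescues while chimeric TN6 matches empty vector, and measure total and surface TAPBPR before calling any variant defective.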